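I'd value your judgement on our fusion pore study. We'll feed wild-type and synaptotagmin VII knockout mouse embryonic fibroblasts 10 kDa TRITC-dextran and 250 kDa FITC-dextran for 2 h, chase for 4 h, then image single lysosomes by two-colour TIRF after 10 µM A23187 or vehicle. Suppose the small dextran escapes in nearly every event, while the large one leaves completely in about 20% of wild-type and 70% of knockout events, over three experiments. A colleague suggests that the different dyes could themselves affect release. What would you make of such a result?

I'll start with the colleague's point, since size and dye do change together. TRITC is more hydrophobic than fluorescein and could stick to membrane or lysosomal matrix, while fluorescein's negative charge could affect its passage. But these are sparse labels on hydrophilic polymers with very different hydrodynamic radii, roughly 2 nm and 11 nm. Sticky TRITC would hold back the small dextran, which escapes almost every time. More importantly, the 20% versus 70% comparison uses the same FITC-dextran in both genotypes. To explain it, the dye would have to anchor the polymer in most wild-type lysosomes but few knockout ones, and I see no good reason to expect that.

I also wonder whether the dyes report release differently. Fluorescein is dim in acidic lysosomes and brightens when a pore lets protons out, so a lysosome that reseals and reacidifies could fade without emptying. However, reacidification and bleaching should both be gradual compared with discharge, which gives an abrupt fall to background and a spreading cloud. They would have to cause misclassification of about half the events in one genotype to create this gap, which seems unlikely under matched imaging.

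So I would read the result as evidence that synaptotagmin VII normally restricts the lysosomal fusion pore. Pores in both genotypes open enough to pass the small dextran, but most wild-type pores stay too narrow or close too soon to let all the large one out, whereas most knockout pores allow it to empty. The percentages alone don't separate wider from longer-lived pores, though release kinetics would help. A dye swap could reassure your colleague, but I wouldn't need one to draw this conclusion.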